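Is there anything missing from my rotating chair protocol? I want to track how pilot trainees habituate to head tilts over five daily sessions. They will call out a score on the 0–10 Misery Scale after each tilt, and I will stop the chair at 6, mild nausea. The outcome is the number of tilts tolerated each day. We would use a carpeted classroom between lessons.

**Best answer:** Prepare for vomiting. In blindfolded fore-and-aft oscillation, about a quarter of adults retch or vomit at least once over several sessions, within 30 seconds of calling a stop at 6. Your chair's risk may differ, but don't assume that score leaves a margin. Pilot it, watching trainees for five minutes after stopping. Ending at 4 or 5, or at the first yes to a direct nausea question, is worth trying, though neither is known to prevent vomiting. Since your outcome requires nausea, keep 6, put vomiting in the consent form, and have bags and cleaning supplies beside the chair.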